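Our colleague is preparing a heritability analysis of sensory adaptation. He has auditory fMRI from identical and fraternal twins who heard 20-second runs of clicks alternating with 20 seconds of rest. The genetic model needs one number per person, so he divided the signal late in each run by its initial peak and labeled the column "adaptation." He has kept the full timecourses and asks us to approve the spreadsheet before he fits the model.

The column is not ready, because he could end up estimating the heritability of the BOLD undershoot. Every click leaves a negative tail, and overlapping tails drag down the late signal far more than the peak. People who adapt identically can thus receive different ratios.

He should re-extract percent change against a recovered baseline covering the 4 seconds before onset. Each twin needs three means, checked against the pooled curve: the transient at 4–6 seconds, the sustained level at 12–20, and the offset at 26–30.

The crucial question is whether people with high ratios also have shallow offsets. He should check whether high and low scorers still differ in sustained level when matched on offset. He should then model the sustained level with transient and offset as covariates, reporting heritability and its confidence interval with and without offset adjustment.

Heritability that survives is more plausibly about adaptation. If it disappears, the interpretation stays open, since the same genes might influence both processes. Evidence for this adjustment is slim, which makes reporting both versions important.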